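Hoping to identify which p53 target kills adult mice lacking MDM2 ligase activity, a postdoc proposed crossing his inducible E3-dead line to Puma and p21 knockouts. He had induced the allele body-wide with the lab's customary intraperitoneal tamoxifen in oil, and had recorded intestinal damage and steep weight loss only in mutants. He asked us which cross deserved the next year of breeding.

Neither cross should begin until he knows there is lethality to rescue. Abdominal dosing can damage a gut already primed by accumulating p53, leaving equally dosed controls untouched. He should first obtain approval to give a few mutants the same tamoxifen subcutaneously, track weight daily, inspect the intestine on days 5 and 10, and verify equivalent switching by PCR and p53 staining. Experience with this is limited, so his own check matters. If those mice thrive, his crosses would have been explaining an injury that depends on the injection route.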